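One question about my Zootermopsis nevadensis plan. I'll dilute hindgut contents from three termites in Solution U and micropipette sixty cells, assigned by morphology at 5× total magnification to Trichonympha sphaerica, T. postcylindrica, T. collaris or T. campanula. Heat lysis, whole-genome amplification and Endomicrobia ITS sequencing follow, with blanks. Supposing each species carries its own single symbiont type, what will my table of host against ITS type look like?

My first thought is a clean diagonal, with four host species and one ITS type apiece. But that needs the host labels to be right, and you're assigning them at 5× total magnification. A cell roughly 200 µm long will look like a millimetre-long speck. You might separate the rounder T. sphaerica, but the other three overlap in size and outline, and they change shape as they swim. Telling them apart depends on details such as nuclear position and the extent of the flagellated zone, which you won't see reliably.

So mislabelling could affect a substantial share of the sixty cells. Blanks won't reveal it, and it would look just like hosts sharing or swapping symbionts.

I'd expect a mixed table, with several ITS types under one name and the same type under several names, especially among the three elongate species, even if specificity is perfect. Sequence the host's 18S rRNA gene from each whole-genome amplification product and use that to assign the rows. Then the diagonal should appear.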